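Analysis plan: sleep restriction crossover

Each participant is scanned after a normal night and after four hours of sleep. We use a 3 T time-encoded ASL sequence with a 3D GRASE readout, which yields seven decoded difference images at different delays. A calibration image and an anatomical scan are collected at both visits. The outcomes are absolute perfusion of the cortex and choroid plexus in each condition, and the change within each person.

The primary analysis will use partial volume regression with three compartments: gray matter (GM), white matter (WM) and cerebrospinal fluid (CSF). However the label is encoded, some enters CSF and lingers there, since its T1 is about 4.3 s. Fitting GM and WM alone would raise cortical signal by around 10% and plexus signal by around 30%. Pairing visits does not remove that bias from absolute values.

1. We will segment each anatomical scan and transform all three fractions into that visit's ASL space, confirming that the plexus is labeled GM.

2. We will fit each voxel with the Buxton model plus the arterial term 2·α·M0b·aBV·exp(−ATT/T1b), then subtract that term. It applies from arrival time ATT until ATT plus the relevant block's label duration. Here α is labeling efficiency, aBV is arterial blood volume, and M0b and T1b are blood's equilibrium magnetization and T1.

3. For every decoded image, we will solve ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF by least squares over 5×5 in-plane kernels. Each voxel supplies one row of fractions p, and the unknowns m are pure compartment signals. The CSF column will stay in throughout, although it may only add noise at the shortest timings. We will disregard mCSF in kernels with little fluid.

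4. We will obtain perfusion by fitting the kinetic model to mGM across delays. The plexus region will include adjacent CSF.

5. We will rerun the regression without CSF and plot the relative difference by delay and in 10% bins of GM fraction, excluding voxels above 30% WM. Differences should concentrate near ventricles and sulci and be small above 90% GM. This check matters because the evidence for improved accuracy comes from simplified simulations.

We will draw no conclusions about sleep and blood–CSF exchange from mCSF, which retains arterial signal after subtraction. That question would require echo times of about 1.3–1.8 s.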